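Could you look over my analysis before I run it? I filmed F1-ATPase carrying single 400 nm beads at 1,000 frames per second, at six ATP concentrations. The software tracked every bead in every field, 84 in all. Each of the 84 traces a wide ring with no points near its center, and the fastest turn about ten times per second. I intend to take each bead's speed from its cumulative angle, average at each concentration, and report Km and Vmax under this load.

Following the angle of beads with clear rings can underestimate speed when faster rotors are discarded as blobs, and including blobs loses turns through false center crossings. Such data need directional power spectra for both selection and measurement. Your 84 beads, however, are the entire tracked population, and all stay clear of the center, so neither error arises.

Go ahead as planned. Unwrap each bead's angle about its ring center, fit the slope against time, and divide by 2π. Average these speeds at each concentration and fit v = Vmax[ATP]/(Km + [ATP]).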